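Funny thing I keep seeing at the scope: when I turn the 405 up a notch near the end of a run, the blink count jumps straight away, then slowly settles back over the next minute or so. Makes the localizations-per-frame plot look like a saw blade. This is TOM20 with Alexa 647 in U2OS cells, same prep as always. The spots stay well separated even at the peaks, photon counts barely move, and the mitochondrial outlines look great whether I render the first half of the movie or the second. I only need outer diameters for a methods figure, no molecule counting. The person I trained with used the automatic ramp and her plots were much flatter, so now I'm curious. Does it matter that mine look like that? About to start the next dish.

No, it doesn't matter for your measurement, so go ahead with the next dish. Each step in 405 returns dark Alexa 647 molecules to the emitting state faster, and the count then sags as that pool is drawn down and some molecules bleach. The automatic ramp does the same thing in tiny increments, which is why her plots were flatter.

The risk would be peaks dense enough for spots to overlap, which produces misplaced localizations and can distort the outlines. Your spots stay separated, photon counts are steady, and both halves of the movie look good, so there is no sign of that. Outer diameters depend on precise localizations and a well-sampled outline, and neither requires a constant blink rate.

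Keep nudging the 405 up when the blinks thin out, and use smaller steps if spots ever start touching. The ramp is worth using if you'd like to walk away during a run, but there's no need to switch midway through a dataset. For the methods, just say that 405 nm power was increased manually to maintain sparse blinking, and give the approximate range.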